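# A depleting antibody can slow the tumor

An antibody given to remove host immune cells can slow a transplanted tumor, even one from a lineage not expected to carry the target. In vaccinated BALB/c mice, anti-CD4 appears to reduce the growth of a bone marrow-homing line of MOPC315 myeloma. This plasma cell tumor also appears to express CD4. Direct action on the tumor is a possible reason for the slower growth, and removal of host regulatory T cells is another.

Either would undermine the usual reading of a depletion experiment. You remove a subset from vaccinated mice, see that tumors stay small, and conclude that the subset is dispensable. But losing protective cells increases tumor growth, and if the antibody also restrains the tumor, the two effects can cancel. Protective cells could then look irrelevant or even harmful.

The standard controls do not exclude this. An isotype control antibody does not bind the target, so it cannot mimic the consequences of binding it. Confirming depletion shows that the host cells are gone, but says nothing about what else the antibody did.

Whether the problem extends to other tumors, targets or mouse strains isn't established, and lineage alone is no assurance. Ordinary depletion remains informative when it clearly removes protection. In the same myeloma model, CD8 depletion reverses vaccine protection.

## What to do

- Challenge unvaccinated mice with your tumor and compare growth under the depleting antibody and its isotype control, side by side on your planned schedule. Slower growth under the depleting antibody reveals an effect that could mask lost protection, whether it acts through tumor or host cells. This comparison cannot detect an effect that arises only after vaccination, such as freeing vaccine-induced cells from regulatory T cells.
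- If growth is slower, first try testing the subset without exposing the tumor to the antibody. For example, isolate T cells from vaccinated donors, sort the subset out of one portion, and transfer each portion into separate naive mice before challenge. Start with a small pilot, since success in this setting isn't established.

By default, include the unvaccinated comparison when you plan a depletion experiment with a tumor challenge. If depletion leaves protection unchanged or improves it, report the subset's role as undetermined until you have excluded an offsetting effect of the antibody.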